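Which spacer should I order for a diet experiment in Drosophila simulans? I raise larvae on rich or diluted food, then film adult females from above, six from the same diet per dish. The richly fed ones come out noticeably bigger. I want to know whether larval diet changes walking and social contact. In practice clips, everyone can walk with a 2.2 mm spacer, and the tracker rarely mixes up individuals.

Start with 3 mm of internal height, and pilot both diets at that and a greater height, using independent groups. Flies that can walk may still be cramped, which bends their paths and reduces their contacts. Your bigger flies will probably be affected more, so the spacer could create an apparent diet effect. The evidence is narrow, concerning the sexes of one strain, which is why your species needs a pilot.

For each metric and diet, calculate d = (mean at lower height − mean at greater height) / the larger standard deviation. Regress rich-diet d on diluted-diet d, separately for walking and social metrics. A slope far from one suggests unequal sensitivity. Inspect d too, since both diets could shift: 0.2 is small and 0.8 is large. If height matters, favour more room while watching for parallax.

Tracker mix-ups cost you little when each video contributes one average over its flies. Correct a few clips to confirm that. Report the rim and middle separately, because whole-dish values can conceal changes.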